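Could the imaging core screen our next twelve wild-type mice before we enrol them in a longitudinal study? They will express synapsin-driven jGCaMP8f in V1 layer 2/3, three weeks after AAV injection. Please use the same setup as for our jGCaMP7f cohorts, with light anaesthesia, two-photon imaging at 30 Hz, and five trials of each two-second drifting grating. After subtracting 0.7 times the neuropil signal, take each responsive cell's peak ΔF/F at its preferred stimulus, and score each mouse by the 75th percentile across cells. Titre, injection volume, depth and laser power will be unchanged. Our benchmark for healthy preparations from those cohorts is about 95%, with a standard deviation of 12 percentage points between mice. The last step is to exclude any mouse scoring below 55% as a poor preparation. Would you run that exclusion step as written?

Your cutoff sits more than three standard deviations below the jGCaMP7f mean, so in those cohorts it would almost never reject a healthy mouse. Keeping the titre, depth, power, anaesthesia and neuropil correction unchanged removes most reasons for that distribution to move, and three weeks is a reasonable expression time. The indicator has changed, though, and peak ΔF/F depends on the indicator as well as on the preparation.

jGCaMP8f decays in roughly a tenth of a second, around three times faster than jGCaMP7f. Frames arrive every 33 milliseconds, so we might clip some peaks, but that loss should be modest. The larger effect comes from your two-second grating, which evokes a train of spikes. A slow indicator is still bright when the next spike arrives, so its responses pile up, whereas a fast one has largely recovered.

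Take a cell firing at ten spikes per second. With a decay constant of 0.3 seconds, its signal builds to about 3.5 times the single-spike response. At 0.1 seconds, it reaches only about 1.6 times. Does the newer sensor's larger response to each spike make up the difference? If that response is half again as large, your 95% becomes about 65%, and if it is only a quarter larger, about 54%. These figures are illustrative, since bursting and nonlinear responses matter too, but they put healthy mice within reach of your cutoff.

If the healthy mean were 60% with a similar spread, you would discard about four good mice out of twelve. The survivors would also be selected for high initial responses, so their drift back towards the average could look like a decline in your longitudinal study.

I cannot predict the new mean closely, but I am confident the old benchmark cannot be assumed to apply. We can image all twelve as requested, but I would not run the 55% exclusion. Instead, I would compare scores within this cohort and exclude a low outlier only if it also shows a clouded window, sparse expression or filled nuclei.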